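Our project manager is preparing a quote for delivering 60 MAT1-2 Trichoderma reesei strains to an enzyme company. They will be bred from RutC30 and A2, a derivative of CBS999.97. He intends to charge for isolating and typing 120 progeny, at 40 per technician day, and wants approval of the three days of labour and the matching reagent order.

The quote covers less than half the work needed. It assumes equal numbers of the two mating types, whereas this pairing produces about 25% MAT1-2 even when all germinating spores are taken. His 120 isolates would fill only about half the order. Costs must follow from the frequency among unselected progeny: 60 / 0.25 gives 240 isolates on average, and roughly 290 provides 95% assurance if that proportion carries over. At 40 a day, this runs into an eighth day. He should quote eight technician days and reagents for 290 viable isolates, plus controls.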